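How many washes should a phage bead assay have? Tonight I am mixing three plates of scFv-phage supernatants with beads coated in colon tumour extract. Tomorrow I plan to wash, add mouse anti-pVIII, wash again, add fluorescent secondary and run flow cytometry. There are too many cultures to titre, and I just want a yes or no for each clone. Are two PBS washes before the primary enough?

Try none before the primary, and don't spin at that stage either. After the night at 4°C, put anti-pVIII straight into each mixture at 1 µg/mL. Give it an hour of shaking at room temperature, and only then pellet the beads and wash once with PBS. Follow with about 4 µg/mL secondary.

Your yes or no depends on one threshold serving wells with very different phage yields. Some phage cling to beads regardless of their scFv, and PBS leaves enough behind for rich cultures to look positive. Keeping the unbound phage around can lower and flatten that background. The likely, unproven reason is that they mop up spare antibody, which leaves with them in the wash. Enough signal can remain to pick out binders.

Support for this is limited, so first try both orders on dilutions of scFv-free phage covering your expected yields, ideally alongside a known positive. Use the order with the steadier baseline, and recheck if you increase the primary.

Divide each clone's geometric mean fluorescence by the control average. Treat ratios of two or more as provisional hits to titre, sequence and check on sections.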